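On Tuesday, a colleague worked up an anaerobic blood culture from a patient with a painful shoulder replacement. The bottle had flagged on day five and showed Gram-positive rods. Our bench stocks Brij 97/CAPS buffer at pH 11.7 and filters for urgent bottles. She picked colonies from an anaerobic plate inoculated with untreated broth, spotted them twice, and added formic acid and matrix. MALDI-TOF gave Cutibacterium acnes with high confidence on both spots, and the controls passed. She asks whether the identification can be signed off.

Yes, it can. C. acnes becomes a concern when broth is treated with alkaline Brij 97/CAPS and filtered, because the buffer reportedly lyses it despite its thick wall, and the material is lost. Laboratories' findings on this are mixed, so anyone using that preparation should check each target species in seeded bottles. Here, however, she tested colonies grown from untreated broth. These cells met neither buffer nor filter, so that loss cannot have occurred. Two confident, matching spots with passing controls support the usual reading. Report C. acnes as normal.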